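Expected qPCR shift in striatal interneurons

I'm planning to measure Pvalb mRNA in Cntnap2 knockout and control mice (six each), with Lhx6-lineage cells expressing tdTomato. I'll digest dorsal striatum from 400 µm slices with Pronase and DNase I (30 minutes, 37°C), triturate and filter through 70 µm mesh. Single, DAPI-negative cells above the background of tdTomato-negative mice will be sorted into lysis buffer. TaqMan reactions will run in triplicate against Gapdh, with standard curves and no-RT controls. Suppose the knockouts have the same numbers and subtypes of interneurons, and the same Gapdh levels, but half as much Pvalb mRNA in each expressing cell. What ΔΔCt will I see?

Let's start with what the instrument sees: Pvalb templates relative to Gapdh templates in the whole sorted pool. Pvalb comes from a subset of the Lhx6 lineage, while Gapdh comes from everything we collect, including somatostatin interneurons and any unlabelled passengers.

Could those passengers hide the difference? A gate just above background may admit projection neurons carrying fluorescent debris, but these contribute Gapdh and very little Pvalb. If they supplied half the Gapdh, we would add one cycle to ΔCt in both genotypes, and it would cancel. To erase or mimic a twofold effect, we would need the share of Gapdh coming from Pvalb cells to differ twofold between genotypes. With matching populations and the same digestion and gate, that is unlikely. Losing fragile interneurons during trituration cancels in the same way unless the loss depends strongly on genotype, which we have no reason to expect. If expression were unchanged, we would therefore see a ΔΔCt near zero.

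With half the Pvalb per expressing cell, we should see a ΔΔCt of about +1, taking knockout minus control and assuming your standard curves show near-100% efficiency. Pvalb crosses threshold one cycle later relative to Gapdh, giving a relative expression of about 0.5.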